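Consensus land cover maps are meant to tell ecologists what grows where. They merge several maps, so a habitat's score falls both when it is sparse and when the sources disagree. A species living in poorly classified country can seem to avoid almost every habitat.

Psychologists, meanwhile, measure how well you learn to ignore a distraction that keeps appearing in one place. If you're very distractible, you have more to suppress, and you look like a better learner. In both fields, a second quantity travels inside the score and gets mistaken for the first.

Now try this one.

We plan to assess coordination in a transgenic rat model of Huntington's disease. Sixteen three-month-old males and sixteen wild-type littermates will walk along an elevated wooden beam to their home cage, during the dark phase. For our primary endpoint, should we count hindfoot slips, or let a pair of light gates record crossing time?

The gates are precise, but they combine everything that gets an animal across, and any group with an extra reason to arrive early will seem more capable. Where we had map disagreement or distractibility, we might now have an urge to get off the beam. We could miss a real deficit.

For these rats, that's only a suspicion. In mice, the BACHD Huntington's model can finish beams and poles ahead of controls despite rotarod deficits, although the reason is unsettled and laboratories don't all agree. So choose slips, and keep time as a secondary measure, tested in both directions. Film a pilot with your own line at this age. If the mutants arrive earlier but slip more, don't credit them with better coordination.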